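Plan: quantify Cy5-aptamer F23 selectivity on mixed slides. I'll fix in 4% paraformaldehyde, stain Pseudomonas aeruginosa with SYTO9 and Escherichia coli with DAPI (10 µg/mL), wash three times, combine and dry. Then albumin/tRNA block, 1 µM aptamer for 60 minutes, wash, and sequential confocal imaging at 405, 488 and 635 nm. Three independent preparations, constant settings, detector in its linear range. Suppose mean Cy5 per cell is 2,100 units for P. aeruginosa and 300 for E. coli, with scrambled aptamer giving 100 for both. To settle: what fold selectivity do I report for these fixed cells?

Let's ride along with one cell. Within minutes of meeting paraformaldehyde, it stops growing and its surface proteins begin to crosslink. It cannot remodel that surface during the later waits, and although drying may alter it further, a fixed, dried cell is the state we want to measure. It takes up SYTO9 or DAPI, passes through three washes, and joins the other species for the same block and aptamer bath.

The dye is the one treatment our two cells have not shared. Could it attract the aptamer, spoil its fold or add light to the Cy5 channel? By the time the aptamer arrives, most free dye has gone and the rest sits mainly on nucleic acids inside the cell. Any that leaks meets blocking tRNA and then a 1 µM probe bath shared by both species. Neither dye is appreciably excited at 635 nm, and we image sequentially. To create the difference, dye would have to account for much of an 1,800-unit gap, yet the scramble reads 100 with either dye. That argues strongly against optical leakage or general DNA trapping. An effect specific to F23's fold is not strictly excluded, and a dye swap would test it, but it is unlikely at these residual levels.

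During the hour's wait, our cell could also lose some dye or acquire some of its neighbour's, since neither is covalently attached. Misidentification would pull the two means together. However, escaped dye is heavily diluted, and it would have to rival the original stain to confuse us, so we expect the identities to remain readable.

We therefore subtract the scrambled background from each species and calculate (2,100 − 100)/(300 − 100), which is 2,000/200. We report about 10-fold background-corrected selectivity for P. aeruginosa over E. coli in these fixed preparations, noting that the uncorrected signal ratio is 7-fold.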